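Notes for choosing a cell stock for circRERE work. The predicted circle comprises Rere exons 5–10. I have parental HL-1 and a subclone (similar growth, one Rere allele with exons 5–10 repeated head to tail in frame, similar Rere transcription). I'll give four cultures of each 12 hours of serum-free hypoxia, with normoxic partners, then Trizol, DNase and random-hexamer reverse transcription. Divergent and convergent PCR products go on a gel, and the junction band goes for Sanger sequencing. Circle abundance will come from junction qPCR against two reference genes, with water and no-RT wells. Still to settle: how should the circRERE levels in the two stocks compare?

The subclone will probably give a much higher junction signal in both normoxia and hypoxia, but this assay cannot say whether it contains more circRERE.

An exon 10–exon 5 junction indicates a circle only if no linear RNA carries it. Here, the duplicated allele splices exon 10 of the first copy to exon 5 of the second in ordinary mRNA. Being in frame, that message should escape nonsense-mediated decay and make up roughly half of Rere mRNA, enough to swamp a circle of modest abundance.

Divergent primers will give the same band and Sanger sequence from either template. DNase and no-RT wells cannot expose the problem, because the interfering template is RNA. Even an apparent hypoxia response could just reflect linear Rere expression.

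Use parental HL-1, and confirm circularity with RNase R against a mock digest, checking that linear Rere is depleted. If the stocks must be compared, use a junction-probed northern blot with and without RNase R to separate the circle from the longer mRNA.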